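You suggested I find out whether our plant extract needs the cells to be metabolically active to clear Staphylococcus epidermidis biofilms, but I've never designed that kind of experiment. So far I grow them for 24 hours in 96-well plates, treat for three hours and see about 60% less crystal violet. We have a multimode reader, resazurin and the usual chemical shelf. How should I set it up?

Compare the extract's effect on live, chilled and killed biofilms. If it clears killed biofilms just as well, it doesn't need active cells.

Grow your usual 24-hour biofilms and rinse gently. Keep one set at 37°C, chill a separate plate to 4°C for 30 minutes, and kill a third set with 70% ethanol for 15 to 30 minutes, then rinse well. Ethanol can alter the matrix, so add a fourth set given 50 to 100 µM CCCP, if available, 30 minutes before and throughout treatment. Treat for three hours with extract or matched solvent, using chilled solutions for the cold plate. Run six wells per condition on three days, with cell-free extract blanks, since plant compounds can stain.

Sodium azide can replace CCCP, but preservative doses may leave biofilms active. Titrate 0.5 to 10% (w/v) for your strain, two hours before and throughout treatment, with equimolar NaCl controls. Check that biomass holds, and include washout wells to see whether clearing returns. Azide is highly toxic, so weigh it in a hood and rinse it out before any acid step.

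Check inhibition in parallel wells with resazurin at about 10 µg/mL for 30 to 60 minutes, reading at 560 nm excitation and 590 nm emission. Aim for under 10% of the live signal, keeping the cold plate cold, and confirm killing by plating. Rinse out the extract first because it may reduce the dye. CCCP needs an ATP assay instead, as uncoupled cells can still respire.

Calculate removal against each condition's own solvent control. Around 60% throughout indicates direct action on the matrix or attachment, while losing the effect in every inhibited set supports an active response. Protection by cold alone suggests slower chemistry.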